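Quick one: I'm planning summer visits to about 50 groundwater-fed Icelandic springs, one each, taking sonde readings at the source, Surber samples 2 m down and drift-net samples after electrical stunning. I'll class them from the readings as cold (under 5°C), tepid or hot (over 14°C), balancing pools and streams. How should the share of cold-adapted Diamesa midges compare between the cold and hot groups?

Let's put a Diamesa larva on a stone at the spring outlet and follow its day. The water passing over it has just left the ground, where its temperature was buffered over months or years. Noon feels much like midnight, and July much like January. At 3 or 4°C, it grazes and grows well while many competitors develop slowly. Above 14°C, its oxygen demand rises, the water holds less oxygen, and warm-tolerant midges and snails have the advantage, with no winter relief at the source.

Could our single summer reading put that larva in the wrong class? A spring might slip across a boundary into tepid, but swapping cold and hot takes an error of over 9°C. Groundwater sources typically vary by roughly a degree or two, so that is very unlikely. Our larva may live 2 m downstream, but in a flowing spring the water gets there within seconds. A sluggish pool margin can warm more, though balancing pools and streams keeps that from driving the comparison.

Now we come to collect it. Might it already have flown off as an adult? Some will have, but Diamesa in cold springs generally have overlapping cohorts and extended emergence, so larvae should remain in summer. When stunned, it may stay attached instead of drifting, whereas scrubbing stones into the Surber will dislodge it. That can alter the share between methods, but we use both at every spring, and it would hardly erase a strong thermal contrast. Any stress after capture leaves its identity unchanged.

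So we should expect a clearly higher share of Diamesa in the cold group, particularly in stony, flowing springs, and few or none in the hot group. Cold pools may hold fewer than cold streams, and tepid springs should generally fall between the extremes. One summer reading is adequate for this comparison.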